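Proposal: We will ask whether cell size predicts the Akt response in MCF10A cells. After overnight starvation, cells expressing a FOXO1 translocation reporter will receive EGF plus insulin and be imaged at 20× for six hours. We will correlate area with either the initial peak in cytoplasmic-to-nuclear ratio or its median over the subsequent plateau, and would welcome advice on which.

Review: Both scores assign a downstream signal to a single enzyme, but the peak does so immediately after many pathways are jolted together. Inputs that act only briefly can then be counted as the enzyme's own. Here kinases other than Akt probably add to early export, so the peak tends to overstate Akt, and a correlation with size might belong to something else.

Please use the plateau, since in this system the reporter is Akt-specific only after about an hour. Add unstimulated controls, and separate pretreatments with vehicle, MK2206 and ipatasertib. Expect a transient under either drug, followed by suppression. Begin the window when both inhibited responses stay near zero, provisionally at 90 minutes, and subtract each cell's prestimulation median from its median in that window.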